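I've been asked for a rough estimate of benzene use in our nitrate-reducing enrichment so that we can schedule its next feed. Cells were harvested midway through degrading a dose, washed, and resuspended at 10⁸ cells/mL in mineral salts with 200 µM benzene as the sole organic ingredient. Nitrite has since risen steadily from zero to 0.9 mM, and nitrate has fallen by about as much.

I'll divide the 900 µM nitrite by 15, or by about 10 allowing for biomass, which gives 60–90 µM benzene consumed. That conversion would mislead me after a heavy dilution into vitamin-supplemented medium, where other community members can produce nitrite before the degraders start. These cells are dense, washed and already active, and they have no organic additives to use. Nitrite also matches nitrate loss, so little is being reduced further. The ordinary calculation is reasonable, and I'll plan the feed around an estimated 110–140 µM remaining.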